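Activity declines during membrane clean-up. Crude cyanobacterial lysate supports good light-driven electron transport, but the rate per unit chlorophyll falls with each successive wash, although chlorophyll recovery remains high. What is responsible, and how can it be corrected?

The washes are most likely removing soluble electron carriers while chlorophyll stays in the membranes. Confirm this by adding back concentrated first supernatant, which should restore activity.

1. Replace the carriers. For NADP⁺ reduction, start with 5 to 10 µM ferredoxin, 5 µM cytochrome c6 or plastocyanin, and 0.1 to 0.5 µM ferredoxin-NADP⁺ reductase.
2. If that fails and oxygen evolution with DCBQ has also fallen, protect PSII by washing at pH 6.5 with 1 M glycine betaine, 10 mM MgCl₂ and 5 mM CaCl₂.
3. If the washes are blue and brighter light closes the gap, phycobilisome loss is responsible. These antennae contain no chlorophyll and detach readily, especially in EDTA, so assay at saturation or add back purified phycobilisomes after the last wash.

Limit clean-up to one or two cold washes in dim light, resuspending gently with a soft paintbrush.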